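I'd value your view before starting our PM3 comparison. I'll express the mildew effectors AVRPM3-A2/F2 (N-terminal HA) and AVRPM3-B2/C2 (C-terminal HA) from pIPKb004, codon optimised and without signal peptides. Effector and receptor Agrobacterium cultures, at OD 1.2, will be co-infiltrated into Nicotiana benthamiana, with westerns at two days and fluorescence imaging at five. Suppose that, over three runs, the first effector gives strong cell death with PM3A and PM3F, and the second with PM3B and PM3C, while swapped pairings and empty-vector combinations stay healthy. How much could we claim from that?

My first thought is that the effectors differ in tag position as well as sequence. An HA tag can affect stability, recognition or blot detection, and those effects wouldn't cancel in a comparison of the two effectors' strengths. To create this pattern, though, the tags would have to switch receptor preference in a reciprocal way. Each tagged effector is demonstrably active with two receptors, so I find that unlikely.

Next I ask whether the healthy swapped pairings could simply lack protein. The same effector constructs cause death with their matching receptors, and every receptor responds to one effector, so each component has its own functional positive control. With the same mixing ratios, expression would have to fail selectively in the swaps across three runs, and the two-day westerns would reveal such a loss of effector. The healthy empty-vector combinations also exclude visible receptor autoactivity or effector toxicity.

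I would claim specific recognition in Nicotiana benthamiana: AVRPM3-A2/F2 triggers cell death through PM3A and PM3F, and AVRPM3-B2/C2 through PM3B and PM3C, with no detectable cross-recognition under these conditions. This needs neither the signal peptides nor any additional wheat or mildew protein. The experiment doesn't rank the effectors' potency, demonstrate direct binding or by itself establish resistance in wheat, but it supports the specificity claim as designed.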